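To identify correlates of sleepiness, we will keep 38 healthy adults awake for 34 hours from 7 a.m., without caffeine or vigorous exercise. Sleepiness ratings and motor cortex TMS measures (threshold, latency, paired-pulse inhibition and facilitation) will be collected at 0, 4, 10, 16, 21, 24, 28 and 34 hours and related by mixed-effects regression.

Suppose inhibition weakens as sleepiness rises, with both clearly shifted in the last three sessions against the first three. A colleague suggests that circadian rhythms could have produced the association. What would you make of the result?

The sessions at 24, 28 and 34 hours fall at 7 a.m., 11 a.m. and 5 p.m., exactly the clock times of the first three. A daily rhythm therefore contributes about equally to both sets and cancels in the comparison. To explain the shift, circadian phase would have to move by hours, whereas one sleepless night usually moves it only slightly. The 11 p.m. and 4 a.m. sessions may add a circadian component to the pooled regression slope, but they play no part in this contrast.

The colleague's explanation does not account for the result. At matched times of day, an extra day awake is accompanied by greater sleepiness and weaker inhibition, supporting inhibition as a correlate of sleepiness during sleep deprivation.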